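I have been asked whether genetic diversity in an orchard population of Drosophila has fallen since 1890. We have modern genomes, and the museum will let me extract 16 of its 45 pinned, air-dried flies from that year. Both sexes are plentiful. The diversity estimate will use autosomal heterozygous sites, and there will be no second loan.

Thin coverage hides heterozygotes, which could conceal a real decline, so my answer depends on which flies I borrow. I would instinctively take the big females, but at this size preservation seems to outweigh tissue mass. Females may rot longer before drying, whereas a male of just 1 mg can still give a good genome.

I will request mostly males and hold my spare reads for any females. Labs disagree about this pattern, so I will compare insert length, mapping and duplication by sex in a pilot before paying for full depth.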